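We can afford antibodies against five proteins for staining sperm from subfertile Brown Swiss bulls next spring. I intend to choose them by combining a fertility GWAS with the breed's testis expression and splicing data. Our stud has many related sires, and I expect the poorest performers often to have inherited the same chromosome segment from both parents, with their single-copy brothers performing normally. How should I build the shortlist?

Settle the GWAS coding before ordering. You are describing recessive inheritance, and an additive scan can leave those loci off your shortlist entirely. For Brown Swiss fertility, recessive statistics recover loci and give candidates through S-PrediXcan and colocalization, even though the prediction weights count alleles.

As a first approach, add two scans, one contrasting alternate homozygotes with everyone else and one doing so for reference homozygotes. Require minor allele and tested homozygote frequencies over 0.5%. Merge them by the lower P value at each variant, changing the sign of reference homozygote effects. Analyze the merged and additive files in parallel, looking for significant genes with PP.H4 above 0.8 and PP.H3 below 0.5.

Before spending on a gene found only with recessive input, repeat the process through S-PrediXcan using simulated traits that retain relatedness but have no true locus effect. If they show inflation, derive your cutoff from them.

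A survivor may just share a long haplotype with the real cause, so design the staining as a test of candidates. Choose your five from the additive hits and the recessive survivors together.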